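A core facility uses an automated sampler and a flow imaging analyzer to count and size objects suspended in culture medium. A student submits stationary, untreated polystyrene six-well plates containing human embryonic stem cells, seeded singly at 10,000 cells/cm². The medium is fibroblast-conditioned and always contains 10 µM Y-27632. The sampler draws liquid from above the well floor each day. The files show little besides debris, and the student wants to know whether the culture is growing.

**1. Do the files show that the culture has died?**

They do not, because the sampler misses attached cells. With conditioned medium and continuous Y-27632, sparse human ES cells can adhere to untreated polystyrene and multiply. They remain mostly separate because inhibiting ROCK weakens junctions that require myosin II.

**2. How should growth be measured?**

Photograph the well floors on days 2–3. On successive days, detach replicate wells with trypsin-EDTA and count the viable cells released, counting the medium separately. Expect a doubling to take slightly more than 30 hours. Stain for Oct3/4 and Nanog as a first check that the cells remain undifferentiated. The counts also test attachment itself, for which the evidence is qualitative and from one laboratory.

**3. Would the same drug dose give this arrangement in any plate or medium?**

No, surface and medium act together. Substituting mTeSR would prevent attachment to these plates, whereas coating them with Matrigel would preserve colonies. Shaken cultures and ultra-low-attachment coatings would need their own inspection before a sampling method was chosen.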